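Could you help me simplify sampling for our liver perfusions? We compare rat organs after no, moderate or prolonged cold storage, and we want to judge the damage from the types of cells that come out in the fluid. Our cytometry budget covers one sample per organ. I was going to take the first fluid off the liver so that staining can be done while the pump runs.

Spend that sample on the recirculated perfusate. Severely damaged livers give up intact hepatocytes later, so the first fluid can make them look healthier than moderately damaged ones.

Set aside the first 100 ml, circulate about 400 ml for three hours at 21 °C, and collect the mixed fluid before any flush. Compare groups by hepatocytes as a percentage of whole nucleated cells, with higher values indicating more injury. This has had little validation, so confirm that your higher-scoring groups also make less bile and consume less oxygen.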